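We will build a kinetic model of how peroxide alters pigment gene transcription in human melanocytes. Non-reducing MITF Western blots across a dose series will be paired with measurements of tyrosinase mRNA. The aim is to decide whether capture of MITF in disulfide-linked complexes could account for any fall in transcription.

Monomer loss will not serve as the captured fraction, because MITF's band can vanish although most protein detected on subsequent reduction migrated near monomer size. Reduced lysates cannot resolve this, having lost their size differences.

We will separate thiol-blocked samples unreduced, treat excised lanes with 500 mM DTT, and run them into second gels for blotting. Spots below the diagonal will identify complexes. Because their recovery may be incomplete, we will score complexes as detected or undetected at each dose and keep the captured fraction as an unknown in the model.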